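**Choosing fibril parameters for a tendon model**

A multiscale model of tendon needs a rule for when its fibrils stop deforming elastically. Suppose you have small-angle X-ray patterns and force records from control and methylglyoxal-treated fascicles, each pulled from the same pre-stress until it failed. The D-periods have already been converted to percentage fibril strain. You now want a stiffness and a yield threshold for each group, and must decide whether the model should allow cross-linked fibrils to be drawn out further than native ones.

Return to the periods in nanometres before setting either parameter. Strong glycation can shorten the starting period, D₀, by 1–2 nm, while a native fibril extends only a little over 2 nm before yield. The strain (D − D₀)/D₀ can therefore rise greatly even when both groups yield at the same period. Give that strain to a model fibril of native starting length, and it will yield far too late.

First compare D₀ between groups. If the shift is negligible beside control extension to yield, keep your strains. Otherwise, give each group its own D₀ and plot stress against absolute D. Read D at tissue yield, defined by a 0.2% strain offset, checking that the peak is still single. Allow a longer yield period only if the group difference and its confidence interval support one, with batch included as a factor.

Take stiffness, in MPa/nm, as the maximum slope of smoothed fibril stress against D. If the software requires strain and modulus, enter (D_yield − D₀)/D₀ and stiffness × D₀, using each group's own baseline.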